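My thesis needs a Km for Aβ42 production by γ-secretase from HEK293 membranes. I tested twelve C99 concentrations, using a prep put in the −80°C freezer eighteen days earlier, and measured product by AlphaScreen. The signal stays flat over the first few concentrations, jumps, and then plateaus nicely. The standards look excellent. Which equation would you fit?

A quick Hill fit could report cooperativity that your enzyme does not have. Stored C99 can produce such lags and jumps while remaining active at saturation. The presumed cause, still unconfirmed, is aggregation that synthetic standards fail to mimic. Prepare another batch and begin the reactions as soon as it is eluted, neutralized and quantified. Read the lowest-substrate samples at several dilutions, checking that dilution-corrected Aβ42 agrees within replicate error. If it does, obtain an apparent Km from v = Vmax[S]/(Km + [S]). Take the jump seriously only if it returns with fresh substrate.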